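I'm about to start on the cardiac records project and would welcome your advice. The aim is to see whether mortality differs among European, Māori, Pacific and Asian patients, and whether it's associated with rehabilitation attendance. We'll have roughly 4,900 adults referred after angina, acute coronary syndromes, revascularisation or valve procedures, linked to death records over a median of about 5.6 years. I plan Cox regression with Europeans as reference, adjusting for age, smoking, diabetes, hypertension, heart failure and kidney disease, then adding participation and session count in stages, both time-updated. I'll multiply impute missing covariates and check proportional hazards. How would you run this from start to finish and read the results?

Your model responds to anything that tracks both group membership and death, including diagnosis and procedure. Valve disease may differ by ethnicity, and surgical patients may attend more. As a rough guide, a diagnosis carrying 50% higher mortality, present in 40% of one group and 20% of another, shifts their hazard ratio by about 9%. That could explain a marginal association, but hardly a large one.

If rehabilitation did nothing, attenders could still live longer because frail or deteriorating patients stay away. Time-updating removes guaranteed survival time but not this selection, which could be substantial and could mimic a dose response.

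Your plan is sound for estimating associations. Start follow-up at referral, check linkage and tabulate deaths by ethnicity. Impute using all model variables, the death indicator and cumulative hazard. Fit ethnicity with age, then the other covariates, participation and sessions accumulated so far, checking proportional hazards. Refit with diagnosis and procedure as a sensitivity analysis, and with attendance lagged. Report each stage with adjusted survival estimates. Smoking and comorbidity partly mediate ethnic inequities, so attenuation doesn't mean those inequities are absent, and wide intervals in smaller groups don't show equality. Read lower mortality among attenders as an association that probably overstates any causal benefit.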